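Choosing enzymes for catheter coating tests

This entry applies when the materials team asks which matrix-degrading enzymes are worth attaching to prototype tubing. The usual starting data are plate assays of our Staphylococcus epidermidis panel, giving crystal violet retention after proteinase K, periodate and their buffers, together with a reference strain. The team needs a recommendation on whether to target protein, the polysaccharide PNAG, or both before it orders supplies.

It is customary to drop PNAG as a target when only protease removes the films, but that can discard a useful candidate. Periodate sometimes spares PNAG-dependent biofilms while clearing the reference.

1. Regrow the panel under the intended test conditions, because matrix composition changes with growth conditions.
2. Give washed wells 20 µg/ml dispersin B for 30 minutes at 30°C. This is the deciding step, because the enzyme cuts the PNAG backbone, which periodate probably leaves connected.
3. Give separate wells 100 µg/ml proteinase K for two hours at 37°C, since one film can need both components.
4. Include periodate wells to check for disagreement with dispersin B locally. Laboratories differ, and some find every film periodate-sensitive.
5. Stain, subtract blanks, and express removal as 100 × (1 − treated/matched buffer). Compare it with replicate spread and known PNAG-dependent and PNAG-independent strains, so that washing losses are not mistaken for digestion.
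6. Shortlist PNAG wherever dispersin B works, whatever periodate did. Shortlist both targets where both enzymes work, because each then has a demonstrated structural role.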